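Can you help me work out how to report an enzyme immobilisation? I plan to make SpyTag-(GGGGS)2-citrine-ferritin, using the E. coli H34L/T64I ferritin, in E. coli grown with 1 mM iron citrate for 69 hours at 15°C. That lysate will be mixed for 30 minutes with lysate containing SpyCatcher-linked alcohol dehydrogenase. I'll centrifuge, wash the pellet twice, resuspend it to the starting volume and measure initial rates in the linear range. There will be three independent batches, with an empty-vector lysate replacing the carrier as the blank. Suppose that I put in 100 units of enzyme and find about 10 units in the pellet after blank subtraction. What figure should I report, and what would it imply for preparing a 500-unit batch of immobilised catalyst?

The useful figure is the activity in the washed pellet divided by the activity offered. You are restoring the starting volume and measuring initial rates in the linear range, so the two are directly comparable. The empty-vector blank accounts for enzyme that sediments by itself or with host debris, and two washes should remove nearly all the soluble carryover.

One might wonder whether the other 90 units stayed unbound or were bound but made less active, for example by slow diffusion into the aggregates. That distinction would guide optimisation, but it doesn't change this figure or the amount you need, because either way the procedure delivers 10 usable units for every 100 supplied. It only affects the name. Immobilisation yield usually means the fraction of activity removed from solution, whereas you have measured activity recovery.

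For a larger batch, 500 divided by 0.10 gives 5,000 units of starting enzyme. The carrier must increase in proportion, since adding more enzyme to the same amount of carrier may simply saturate it. Keep the concentrations, lysate ratio, mixing and washing equivalent.

Report an activity recovery of about 10%, as the mean and standard deviation of your three batches. For 500 immobilised units, plan on about 5,000 units of enzyme and 50 times the carrier lysate used in the trial, with some extra to cover the batch variation you observe.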